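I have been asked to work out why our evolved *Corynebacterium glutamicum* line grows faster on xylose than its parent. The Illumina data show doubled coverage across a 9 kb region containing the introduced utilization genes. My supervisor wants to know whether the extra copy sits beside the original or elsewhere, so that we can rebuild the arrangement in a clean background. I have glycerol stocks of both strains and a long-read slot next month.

To place that copy, I want reads crossing all 9 kb and both flanks, so the answer depends on how I open the cells. Our bead protocol could leave only 2–8 kb, which would never span it. Simply soaking this organism in detergent may release nothing.

I should borrow Zymolyase from the yeast bench. Its glucanase has no yeast glucan to attack here, but the preparation includes protease too, and in mixed detergents it can deliver about 20 kb. That is also why I won't swap in a purified glucanase.

For each strain, I will grow 25 ml overnight in LB to saturation and collect the cells for 5 minutes at 4,000 × g. Each pellet gets 2 ml of buffer made to 250 mM NaCl, 2 mM EDTA, 5 mM DTT and 1 mg/ml RNase A, with SDS at 2% (w/v) and Triton X-100 and Tween-80 each at 2% (v/v). I need 30 units of Zymolyase 100T per tube, so 0.3 mg at 100 units/mg.

I must resist copying the cooler yeast incubation. My tubes get 30 minutes at 50°C, intended to encourage proteolysis, before 3 hours at 37°C with a gentle turn now and again. Once they are viscous, I will do a phenol:chloroform:isoamyl alcohol extraction and an isopropanol precipitation, using only inversion and wide-bore tips.

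I have no benchmark yield, so I will measure mine by fluorometry and check size by pulsed-field gel. Thin lysate and scant DNA would suggest poor lysis, while smearing below 10 kb would suggest rough handling or nucleases.

The mechanism is only a hypothesis, and the recipe may not suit every strain, so I will process spare pellets without enzyme. Reads can also fall far short of the input length. Before recommending a rebuild, I will confirm that some actually span the region.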